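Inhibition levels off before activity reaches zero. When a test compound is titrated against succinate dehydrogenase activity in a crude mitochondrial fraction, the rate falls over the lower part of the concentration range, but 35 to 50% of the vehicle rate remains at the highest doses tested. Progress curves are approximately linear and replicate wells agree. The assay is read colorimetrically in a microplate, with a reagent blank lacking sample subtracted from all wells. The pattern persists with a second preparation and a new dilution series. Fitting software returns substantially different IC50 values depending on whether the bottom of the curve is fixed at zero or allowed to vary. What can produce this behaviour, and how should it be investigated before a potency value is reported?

Most likely, the remaining signal is dye reduction unrelated to succinate dehydrogenase (SDH). Crude fractions contain other reductases and thiols, which a blank without sample cannot correct for. Run vehicle and the top dose, each with and without about 20 mM malonate, alongside sample without succinate. If the residual rate survives malonate, it is background. If malonate removes it, it is real SDH activity.

These are the causes I'd consider, in order:

- Background from the sample is corrected by subtracting the malonate-insensitive rate. Pelleting and washing the membranes often reduces it.
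- Limited solubility makes the free concentration stop rising. Look for turbidity, or spin the top doses in assay buffer and measure what stays dissolved. Exclude insoluble doses and keep DMSO constant, usually at 1% or less.
- Electrons may bypass the binding site. PMS accepts them upstream of the quinone site, so inhibitors acting there leave activity that malonate still blocks. A similar plateau with 1 µM atpenin A5 supports this. Replace PMS with about 50 µM decylubiquinone, using DCPIP as the dye, and check which mediator any kit contains.
- The compound may reduce the dye itself, offsetting inhibition. Run the dilution series without sample and subtract dose-matched rates.
- Partial inhibition or a resistant enzyme population becomes plausible once these are excluded. Confirm it independently, for example by succinate-driven oxygen consumption with rotenone present.

For the repeat, preincubate with succinate and compound for 10 to 15 minutes to activate the enzyme and allow binding, and include a full reference inhibitor curve.

If the compound binds the quinone site, added quinone can compete and raise its IC50, though that alone gives no plateau. For such a compound, measure potency by succinate:cytochrome c reductase without added quinone, matching uninhibited activity across preparations. That route includes complex III, so check that inhibition is much weaker with glycerol-3-phosphate, which bypasses SDH.

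The fits disagree because a free bottom gives the midpoint of the observed decline, whereas a zero bottom assumes complete inhibition that your data don't show. Fix it at zero only if the corrected rates support that. If a true plateau remains, report the relative IC50 with its confidence interval and maximal inhibition. If solubility sets the limit, report inhibition at the highest soluble concentration instead.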